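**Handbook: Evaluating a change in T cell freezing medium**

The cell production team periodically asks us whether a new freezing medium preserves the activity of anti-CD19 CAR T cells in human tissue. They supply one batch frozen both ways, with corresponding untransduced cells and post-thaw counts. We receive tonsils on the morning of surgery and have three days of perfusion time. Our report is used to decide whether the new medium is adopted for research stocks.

1. **Characterize fresh pieces.** Record viability, total cells, and B cell fraction. These set the baseline and the dose, and tonsils vary too much to borrow another donor's figures.

2. **Embed the tissue in agarose.** Cover four 3 mm cubes with 300 µL of 0.5% agarose at 40 °C and allow it to gel. Leave out the customary collagen sponges. This step matters most, because sponge-mounted tonsil sheds lymphocytes and loses viability, and that background loss can hide a weakened product.

3. **Start perfusion.** Seat the gel between the adaptors with 10 mL of medium. Infuse and withdraw 3 mL at 1 mL/min, with five-second pauses. Embedded tissue appears to do better with flow.

4. **Dose through the medium at 24 hours.** Give each chamber its assigned CFSE-labeled product. For a 1:1 ratio, use total tissue cells × B cell fraction, so six million cells at 50% require three million T cells. Do not open the gel. CAR T cells reach the tissue even though pore size suggests otherwise.

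5. **Harvest 48 hours after dosing.** B cell depletion is measurable by then. Dissociate two cubes for B cell markers and Annexin V/DAPI, and section two.

6. **Confirm that the culture held up.** Divide cells in tissue by cells in tissue plus medium, excluding labeled cells. Express viability relative to fresh, allowing for some decline in tonsil.

7. **Compare killing.** For each freezing medium, calculate 1 − (live B cells with CAR T cells / live B cells with untransduced cells). The control accounts for losses unrelated to the CAR.

8. **Assess entry in sections.** Cytometry also counts cells clinging to the surface. Expect only scattered cells, and do not treat their number as a measure of killing.

9. **Repeat with several donors before recommending a change.** The procedure has been tested only on a small scale, so we need our own estimate of its variability.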